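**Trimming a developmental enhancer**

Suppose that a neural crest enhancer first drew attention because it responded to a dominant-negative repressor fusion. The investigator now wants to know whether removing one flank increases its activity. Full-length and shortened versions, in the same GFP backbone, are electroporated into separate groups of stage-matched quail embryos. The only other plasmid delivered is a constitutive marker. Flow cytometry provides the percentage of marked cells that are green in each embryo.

These percentages arise from two events: a cell takes up DNA, and its own transcription factors drive the enhancer strongly enough for detection. Gating on the marker accounts for uptake. Since both groups offer the same regulatory environment, a systematic difference reflects the change to the construct.

Matters are different when one group receives a repressor fusion and the other only the repressor domain. The fusion can increase reporter activity broadly, so a candidate counts as specifically induced only if it rises clearly more than an enhancer from an unrelated cell type. In the trimming experiment, however, the fusion belongs only to the enhancer's history. No embryo receives it, and there is no fusion-driven background to measure.

The standard analysis therefore applies. Treat each embryo as a replicate, divide the mean percentage for the shortened version by that for the full-length version, and report a confidence interval. Repeat the experiment independently. A reproducible ratio with an interval above 1 supports the conclusion that removing the flank increases activity in this assay.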